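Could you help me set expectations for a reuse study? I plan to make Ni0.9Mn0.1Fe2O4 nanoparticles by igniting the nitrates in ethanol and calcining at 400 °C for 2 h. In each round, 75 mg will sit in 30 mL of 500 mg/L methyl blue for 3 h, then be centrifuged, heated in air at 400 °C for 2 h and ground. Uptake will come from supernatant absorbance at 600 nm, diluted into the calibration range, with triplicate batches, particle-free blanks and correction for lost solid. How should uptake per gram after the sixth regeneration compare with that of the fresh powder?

Expect uptake per gram to be somewhat lower after the sixth regeneration, with most of the capacity retained. Roughly 70 to 90% of the fresh value is a reasonable planning estimate, though the exact figure has to come from your measurements.

Most capacity should return because two hours in air at 400 °C breaks down and burns off much of the adsorbed dye, reopening the surface. The ferrite itself is stable at that temperature, and your powder will already have experienced it during preparation.

The losses come from gradual changes to that surface. Six regenerations add 12 hours of heating to the original two. Together with repeated wetting and drying, this encourages slight crystallite growth and fusion between particles, which reduces accessible area. Grinding breaks up loose clumps but does not reverse that growth. Since you never exceed the original calcination temperature, severe sintering is unlikely.

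Methyl blue is also a sulfonated sodium salt, so burning it can leave sulfate and a little char. Soluble salts should largely dissolve in the next bath, while strongly bound residues can occupy some adsorption sites. This pushes in the same direction, towards a gradual decline.

Your dose sets the scale of what you can see. Each round supplies 15 mg of dye to 75 mg of solid, so measured uptake cannot exceed 200 mg/g. If the fresh powder leaves appreciable dye in solution, a loss of capacity should show clearly. If it removes almost everything, spare capacity could make the early rounds look flat.

Your correction for lost solid keeps handling losses from being counted as deterioration, and the blanks account for dye lost without particles. Report each round in mg/g and as a percentage of fresh uptake, with the spread across the three batches.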